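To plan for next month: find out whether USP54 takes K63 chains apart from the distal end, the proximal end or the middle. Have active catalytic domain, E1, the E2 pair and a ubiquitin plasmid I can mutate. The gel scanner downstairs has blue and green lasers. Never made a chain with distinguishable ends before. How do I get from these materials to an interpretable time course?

Build a two-color tetramer. The proximal ubiquitin gets a short cysteine tail replacing Gly76, blocking activation, and TAMRA maleimide. The distal one gets K63R, an N-terminal cysteine and fluorescein maleimide. Avoid FlAsH on a tetracysteine tag, although it suits your blue laser, because FlAsH impairs USP54.

After labeling separately, extend the proximal unit with wild-type ubiquitin (1 µM E1, 8 µM E2 pair, 10 mM MgATP, 37 °C), isolate trimer by cation exchange, cap with the distal unit and repurify.

Try 2 µM chain with 30 and 300 nM USP54, sample over 0 to 60 minutes, and scan unboiled samples in both channels.

Below 20% cleavage, fluorescein monomer means distal, TAMRA monomer means proximal, and dimers in both colors mean middle. Later points mislead because products get recut. An unlabeled wild-type tetramer alongside, stained with Coomassie, will show whether your modifications slow cleavage. Check that before adding more enzyme.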